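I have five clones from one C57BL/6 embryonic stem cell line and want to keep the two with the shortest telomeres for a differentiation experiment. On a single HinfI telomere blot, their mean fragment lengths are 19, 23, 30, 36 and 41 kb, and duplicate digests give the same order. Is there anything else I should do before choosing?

Go ahead with the 19 and 23 kb clones. The roughly 10 kb of subtelomere on mouse HinfI fragments matters when you need actual repeat lengths, particularly beside human samples, whose fragments carry much less. Your clones share a parent and a digest, and you only need their order. Removing a common offset cannot change that order, so estimating it would add nothing to the decision. Record the values as mean terminal restriction fragment lengths, freeze stocks at this passage, and start the differentiation.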